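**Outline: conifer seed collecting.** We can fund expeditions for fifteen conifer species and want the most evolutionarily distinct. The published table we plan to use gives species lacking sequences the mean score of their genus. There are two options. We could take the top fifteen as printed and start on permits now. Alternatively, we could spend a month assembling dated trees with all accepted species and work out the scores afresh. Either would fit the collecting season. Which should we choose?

**Review.** Take the second option. A genus mean describes a plant's relatives and cannot tell you whether the plant itself is an old, isolated lineage or a recent offshoot. Sorting it alongside calculated scores lets that guess decide an expedition.

For species missing at random from amphibian, mammal and squamate trees, such means tend to be about two-fifths too high, while some other methods run low. In turtles and crocodilians, scores taken directly from incomplete trees hold up well. Results are not consistent between labs, and for conifers these patterns are possibilities to check. I would use the month like this.

Begin by dividing the table into tree-derived and imputed entries, confirming the rule used for each imputed one. Retain those far below fifteenth place, since a method that is high on average can still undervalue a particular species.

Then build the complete dated trees on the best-sampled conifer phylogeny. Unsequenced species can be given estimated positions using PASTIS with MrBayes.

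For every tree, calculate fair-proportion distinctiveness by dividing each branch's length by its number of descendant species and totalling the shares from root to tip. A branch of 12 million years leading to four species, for instance, gives each 3 million. Order the species by their median totals.

Finally, compare printed and fresh scores in each group. Conifers sequenced since the table appeared are especially informative. Changes limited to imputed entries mean that those species need reassessing. Changes in the other entries as well mean that you should inspect dating, sampling and taxonomy.

If the tree work stalls, admit an imputed species when its reliably dated separation from its nearest living relative exceeds the cutoff score. Don't discard one merely for a recent separation, and record it as unresolved if nothing else decides it. Otherwise, finish the recalculation and apply for permits for the new top fifteen.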